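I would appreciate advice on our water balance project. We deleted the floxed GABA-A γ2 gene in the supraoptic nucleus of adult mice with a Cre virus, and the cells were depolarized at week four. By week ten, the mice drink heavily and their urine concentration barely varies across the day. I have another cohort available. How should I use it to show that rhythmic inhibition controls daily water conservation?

Most people would patch more cells, but patching finds only survivors. Adult γ2 deletion can kill neurons by weeks eight to twelve, and losing vasopressin cells would also cause heavy drinking. Evidence comes from another nucleus, so use your cohort for cleaved caspase-3 staining and reporter-independent neuron counts at four, eight and twelve weeks, with Cre-injected wild-type controls. Then test rhythmicity by injecting Cre into adults carrying both floxed γ2 and a Cre-activated constitutive copy. Verify steady, near-normal protein, preserved currents without day–night variation, and endpoint survival.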